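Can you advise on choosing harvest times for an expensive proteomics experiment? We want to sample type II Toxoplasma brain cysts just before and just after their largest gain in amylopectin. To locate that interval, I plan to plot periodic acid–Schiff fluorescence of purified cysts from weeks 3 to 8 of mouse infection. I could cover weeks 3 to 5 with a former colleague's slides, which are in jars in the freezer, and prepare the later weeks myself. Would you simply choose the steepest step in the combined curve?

A quickly assembled curve could put the steepest step where your colleague's slides end and yours begin, and send your proteomics to the wrong weeks. Those freezer jars may contain methanol. Purified mouse brain cysts fixed and stored in it at −20 °C give lower amylopectin fluorescence than cysts fixed in paraformaldehyde and held in cold buffer. Early methanol slides joined to later paraformaldehyde slides could therefore exaggerate the gain between weeks 5 and 6. The signal also really does rise and fall during infection, so that curve would not let you separate the two effects.

Here is how I would proceed.

1. Look up how the inherited slides were fixed and stored. If they belong to a complete week 3–8 methanol series, you can use it by itself to see the overall trend, which methanol retains.
2. If they cover only the early weeks, collect your own series across all six. Do not pool the two methods or scale up the old readings, as there is no established correction factor.
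3. At each harvest, fix the cysts on their slides for 30 minutes using 4% paraformaldehyde in phosphate-buffered saline (PBS).
4. Keep them in PBS at 4 °C until staining. Record how long they wait, because extended storage there has not been shown to be harmless.
5. Treat with 0.5% periodic acid for 5 minutes. Follow with 10 minutes in the dark in Schiff reagent diluted 1:10 with tap water.
6. Acquire all images at an identical, unsaturated exposure and measure mean intensity per cyst.
7. Summarise the values for each mouse, average them by week, and subtract each week's mean from the next.

Then schedule the proteomics harvests on either side of the largest increase within that uniformly preserved series.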